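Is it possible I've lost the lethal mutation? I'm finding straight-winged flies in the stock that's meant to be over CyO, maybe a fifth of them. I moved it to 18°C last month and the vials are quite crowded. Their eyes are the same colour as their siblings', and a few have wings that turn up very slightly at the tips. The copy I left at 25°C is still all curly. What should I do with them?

You probably haven't lost it. Curly is weakly expressed at 18°C and in crowded vials, and those upturned tips suggest your straight-winged flies still carry CyO.

1. Keep the 25°C copy as your master, and use it for crosses.
2. Cross a few straight-winged males individually to wild-type virgins at 25°C, uncrowded. About half curly offspring, 10 to 12 days later, confirms that the father carried CyO.
3. If a male gives no curly offspring, he lacked the balancer, so replace the cold stock from your master. A complementation test against a deficiency will confirm the lethal if needed.

Otherwise, just thin the 18°C vials and flip them sooner. Wing shape is set during development, so warming the existing adults won't curl their wings.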